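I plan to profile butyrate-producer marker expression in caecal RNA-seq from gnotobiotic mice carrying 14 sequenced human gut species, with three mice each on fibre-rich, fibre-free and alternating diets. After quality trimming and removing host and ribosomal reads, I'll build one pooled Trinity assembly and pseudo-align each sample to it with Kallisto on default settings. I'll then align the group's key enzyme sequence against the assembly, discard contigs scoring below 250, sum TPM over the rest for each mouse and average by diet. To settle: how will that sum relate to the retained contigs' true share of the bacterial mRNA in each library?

Summed TPM responds to the fragments assigned to the retained contigs, corrected for length and divided by the corresponding total for the assembly. If those transcripts were absent from a mouse, the sum would be near zero, apart from reads shared with other contigs.

Pseudo-alignment could misassign such reads, but exchanges among retained contigs cancel in the sum. A material bias requires substantial exchange between retained and discarded contigs. Kallisto relies on exact 31-base matches, which are uncommon between divergent homologues, while near-identical variants will usually pass the score threshold together. Full alignment would face much the same ambiguity.

The denominator could also shift, because unassembled messages are omitted and residual non-coding RNA is included. With only 14 species, pooled reads and ribosomal filtering, most expressed material should assemble, so this is likely to be a modest scaling error. Mapping rates and the most abundant contigs would reveal any large difference between diets.

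The sum, divided by one million, should therefore approximate the retained contigs' true length-normalised share of bacterial mRNA, without important bias from Kallisto. The diet averages can be compared as relative expression of those contigs, reflecting both the abundance of the producers and their transcription per cell.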